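A sensitive reaction receives everything in the tube, and some of it may stop the target from registering. I met this twice in today's reading.

Stripping human cells from positive blood cultures before nanopore sequencing sounds like an improvement. Yet the DNA is mostly microbial already, and the extra treatment can give impure extracts that quickly disable the pores, probably through carried-over contaminants.

With sheep nasal swabs, undiluted DNA seems the best bet for finding a mycoplasma by PCR. But the extract inhibits amplification, possibly through its abundant background DNA, and a tenfold dilution can find more carriers. Both attempts to get more signal can deliver less.

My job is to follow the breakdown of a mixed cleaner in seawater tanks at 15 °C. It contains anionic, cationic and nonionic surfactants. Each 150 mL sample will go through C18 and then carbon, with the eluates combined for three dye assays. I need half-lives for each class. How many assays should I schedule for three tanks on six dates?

Combining is my own bid for more signal. It puts the anionics, caught mainly on C18, in with the cationics, caught mainly on carbon. Like the swab inhibitor, anionics suppress the reading. If they degrade first, masking will ease, and cationics could seem to persist or even increase. Cationics also raise the nonionic reading, a quirk that neither parallel predicts, so that half-life would be doubtful too. Diluting wouldn't change the ratio between classes.

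I must keep the eluates apart. I'll dry each, redissolve it in 4 mL of water and run all three assays on it, because the separation is only partial. Eighteen samples therefore need 108 assays, plus blanks for both cartridges and cationic spikes to reveal remaining masking. Only then will I add the two amounts for each class, divide by 150 mL and fit the decay curves.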